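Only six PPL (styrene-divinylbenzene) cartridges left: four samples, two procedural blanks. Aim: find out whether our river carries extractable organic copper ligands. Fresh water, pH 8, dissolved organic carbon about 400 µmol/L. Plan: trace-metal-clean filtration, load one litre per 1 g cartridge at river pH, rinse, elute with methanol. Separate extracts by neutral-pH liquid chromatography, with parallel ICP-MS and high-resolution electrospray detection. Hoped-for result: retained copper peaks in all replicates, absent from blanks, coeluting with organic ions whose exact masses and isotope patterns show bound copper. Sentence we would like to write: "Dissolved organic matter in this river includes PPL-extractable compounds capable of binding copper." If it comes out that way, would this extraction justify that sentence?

The sentence requires that the compounds come from the river, are recovered by PPL and can bind copper.

Origin is tested by the replicates and procedural blanks, since ligands shed by filters, resin or solvents should also appear in the blanks. Extractability follows from their presence in the methanol eluate. Loading at pH 8 will retain less of the acidic, polar material than loading after acidification, but the sentence claims only that some ligands are extractable. One litre supplies about 4.8 mg of carbon, roughly 0.5% of the sorbent mass, so overloading is unlikely, and any breakthrough would cause losses rather than false positives.

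Binding would be weakly supported by coelution alone, because unrelated substances can share a retention time. Here, however, exact masses and isotope patterns would place copper within the organic ions. Such adducts can form in the electrospray source, but that would not explain a matching retained copper peak in the parallel ICP-MS, which shows that copper travelled through the column at the same time.

The least secure assumption is that the complexes detected are those that existed in the river. Copper can be lost, exchanged or acquired during concentration, methanol elution and chromatography. Clean blanks cannot exclude this, because a river ligand could pick up stray copper that produces no retained peak on its own. This would undermine a claim about native speciation or the fraction of copper bound. Yet a river compound that acquires copper during handling is still capable of binding copper, which is all that the sentence asserts.

None of these effects defeats the claim as worded. If the hoped-for result is obtained, the planned extraction, with four samples and two blanks, would justify the sentence.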